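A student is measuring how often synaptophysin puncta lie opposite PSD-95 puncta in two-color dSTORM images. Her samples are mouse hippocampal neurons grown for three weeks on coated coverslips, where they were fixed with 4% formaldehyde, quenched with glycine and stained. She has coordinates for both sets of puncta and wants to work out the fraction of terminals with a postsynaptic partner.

Observed pairs comprise true synapses, chance neighbors and particles joined during processing. That last term requires free particles to collide and stick, as suspended synaptosomes do in formaldehyde, which is why they are better fixed with the crosslinker EGS. These neurons were anchored to glass when fixed, so the term vanishes and formaldehyde remains appropriate.

She can proceed normally. If N synaptophysin puncta include P with PSD-95 within a preset distance, the paired fraction is P/N. Shifting one channel along the dendrites and recounting estimates the chance level to report alongside it.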